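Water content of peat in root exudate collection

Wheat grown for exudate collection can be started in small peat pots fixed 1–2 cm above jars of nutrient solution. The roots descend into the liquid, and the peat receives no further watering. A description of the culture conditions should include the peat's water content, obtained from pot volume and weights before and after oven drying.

Group pots by root connection before sampling, both early and after establishment. With plants left in position, distinguish wet bundles, separate roots and roots that have not reached the liquid. Unwatered peat may dry initially, but a bundle of merely three roots can conduct enough solution to maintain over 70% water by volume. Pooling pots conceals this contrast. For each group, report its frequency and percent water, calculated as 100 × grams lost / cubic centimetres of pot. The effect's size is uncertain in wheat, so verify it from these measurements.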